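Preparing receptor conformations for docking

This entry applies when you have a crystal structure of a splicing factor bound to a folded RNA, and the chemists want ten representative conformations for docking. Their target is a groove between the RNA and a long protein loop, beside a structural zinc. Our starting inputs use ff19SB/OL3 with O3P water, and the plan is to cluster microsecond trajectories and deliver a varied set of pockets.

1. Switch to fixed-charge water before generating conformations. Polarizable O3P with ff19SB/OL3 can disorganize proteins within hundreds of nanoseconds, starting at loops, termini and metal sites. Clustering would present that damage as new pockets.
2. Build both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, with matching ions. OPC needs a comparison because it can disrupt interfaces and intricate RNA folds over microseconds.
3. Restrain or bond the zinc, which can otherwise escape.
4. Use at least 10 Å padding and 0.15 M salt. Minimize, then relax the complex gently by restraining all solute atoms, heavy atoms, the backbone and finally nothing.
5. Run about four 500 ns replicas per setup before extending. Follow interface and RNA tertiary contacts to the end, since losses can come late.
6. Calculate protein and RNA RMSD separately, because normal RNA can hide a failing protein. View each cluster, and withhold pockets created by unraveling.

Evidence for these failures comes from few complexes, and stability does not prove accuracy. Tell the chemists which pockets appear in both setups.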